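When the part you observe changes over time, you will tend to report that change as belonging to the whole. Take decades of plankton sampling from commercial ships. An ocean region warms, yet temperatures at the sampled spots stay level or fall. Possibly the routes have wandered toward colder water, by enough to cancel the real trend.

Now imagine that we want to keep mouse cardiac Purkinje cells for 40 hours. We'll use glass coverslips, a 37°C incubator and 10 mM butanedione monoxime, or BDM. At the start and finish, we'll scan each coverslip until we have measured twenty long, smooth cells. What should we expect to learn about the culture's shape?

Notice that our route isn't fixed either. We steer toward long cells, however scarce they become, and so our search can offset shrinkage as colder routes would offset warming. Expect a fairly flat line, even from a collapsing culture.

For Purkinje cells, collapse is only a suspicion. But mouse sinoatrial cells can shorten and round up in BDM just as they do with no drug, leaving a few lovely specimens. Twenty micromolar (S)-nitro-blebbistatin keeps their length and spindle fraction, while about 6.5 micromolar blebbistatin keeps length and loses some spindles. We don't know why, and labs don't all agree. So try all four conditions on three split isolations. Choose fields at random at both times, measure lengths, and count every cell, including the round ones.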